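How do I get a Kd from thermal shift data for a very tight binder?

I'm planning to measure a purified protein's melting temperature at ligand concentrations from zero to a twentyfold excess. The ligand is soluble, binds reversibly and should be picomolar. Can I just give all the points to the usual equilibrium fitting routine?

Yes, if Tm keeps rising as predicted. Some picomolar sulfonamides with carbonic anhydrase IX instead level off at 1:1, which the routine misreads as lower affinity. Other systems need validating individually.

If yours levels off there, provisionally fit the depletion model through only the ligand-free and equimolar points. Then weaken binding through pH until the whole titration fits, using the new ligand-free Tm. Multiply each Kd by both partners' fractions in their binding protonation states. Keep your estimate if these products agree to about twofold. Failing that, use a different assay.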